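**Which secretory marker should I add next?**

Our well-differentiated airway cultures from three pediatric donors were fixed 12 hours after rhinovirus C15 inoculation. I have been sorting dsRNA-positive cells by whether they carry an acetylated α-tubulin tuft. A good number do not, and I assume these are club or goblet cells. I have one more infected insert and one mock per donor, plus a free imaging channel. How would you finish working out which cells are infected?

**Best answer**

Give that channel to FOXJ1 first. Your untufted cells may well be ciliated, since rhinovirus C can scatter their apical tubulin within 12 hours while this nuclear lineage marker stays roughly stable. Sorting by tufts then creates a misleadingly large non-ciliated group.

Stain FOXJ1 alongside dsRNA, tubulin and nuclei, using isotype-specific secondaries if you pair the mouse antibodies J2 and 2A5. Calibrate on the matched mocks, then trace each dsRNA signal to its nucleus through full-depth stacks spaced at 1 µm or less.

Treat every FOXJ1-positive cell as ciliated, and describe its tubulin separately as apical, dispersed or absent. Include and flag clearly tufted FOXJ1-negative cells. Only cells lacking both are non-ciliated. Report ciliated infected cells over all scorable infected cells per donor, next to your tuft-only fraction.

Experience differs among labs and the size of the bias is unsettled, so look for it yourself. Young ciliated cells also lack tufts, but an excess of untufted FOXJ1-positive cells among infected cells, relative to uninfected neighbors and mocks, favors infection damage.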